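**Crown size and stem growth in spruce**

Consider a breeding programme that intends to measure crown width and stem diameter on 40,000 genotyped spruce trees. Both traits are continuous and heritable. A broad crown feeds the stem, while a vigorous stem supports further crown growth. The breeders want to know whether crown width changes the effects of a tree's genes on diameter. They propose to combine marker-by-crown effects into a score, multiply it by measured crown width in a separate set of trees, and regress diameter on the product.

A quick reading of a significant product could name the crown as the modifier when that role belongs to the stem. In simulated traits, a reverse interaction accounting for roughly a tenth of the exposure's variance makes this test come out positive time after time.

The reason lies in the multiplication. If diameter D modifies a genetic value g for crown width C, then C includes g×D. The interaction score absorbs g, and multiplying it by C yields something close to g²×D. Diameter now sits on both sides of the regression. A second plantation would probably just repeat the error.

The essential change is to multiply by the additive polygenic score for crown width, which has no g×D component.

1. Set aside a fifth of the trees for testing, keeping families together. In the rest, scan D for marker-by-C interactions and C for additive effects.
2. For each test tree, calculate diameter's additive score A, diameter's interaction score I, and the additive crown score P.
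3. Fit D ~ A + C + I + I×P + covariates, allowing for site and relatedness, and test I×P.
4. Exchange crown and diameter, redo both scans and the regression, and use a threshold of 0.025 for each direction.
5. On the actual spruce genotypes, simulate no interaction, crown as modifier, and diameter as modifier. Use realistic effect sizes, and reproduce the traits' heritabilities, correlation, skew and residual spread. Apply the measured and score products in both directions, counting false alarms and detections.

The last step matters because good performance with human genotypes, strong scores and large interactions need not carry over to these trees. Even one significant direction merely points towards an answer, as the other test may be too weak. The breeders should put forward a likely modifier only if their simulations give about 5% false alarms and useful detection both ways, and otherwise leave the direction open.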